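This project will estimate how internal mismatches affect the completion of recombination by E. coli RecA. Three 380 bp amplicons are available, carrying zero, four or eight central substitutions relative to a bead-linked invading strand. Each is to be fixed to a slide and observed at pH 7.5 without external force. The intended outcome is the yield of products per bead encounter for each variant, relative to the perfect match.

These ratios require a measurable reference yield, which blunt amplicons are unlikely to provide: even perfectly matched ones almost never react in this format. We will therefore pair each anchored strand with a centered 304-nucleotide outgoing strand and gel-purify the hybrid. All variants will share the same two 38-nucleotide overhangs, complementary to the invader. Because experience with this design is limited, a pilot must first show roughly 10–20% stable tethering for the match and little without RecA. Tails might hold beads despite stalled exchange, so only tethers with full-duplex motion will enter the ratios.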